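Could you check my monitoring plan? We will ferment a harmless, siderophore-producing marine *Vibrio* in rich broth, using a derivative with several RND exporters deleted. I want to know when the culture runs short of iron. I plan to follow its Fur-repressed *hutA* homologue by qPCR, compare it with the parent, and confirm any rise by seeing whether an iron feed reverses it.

Follow several Fur targets, checking that dipyridyl induces them. In *Vibrio cholerae* lacking RND efflux, rich-medium growth raises *hutA* through the envelope stress regulator CpxR, without clear changes in other Fur targets. I suspect trapped siderophore pulls iron from respiratory proteins. Your strain may behave similarly, so assay any elevated gene in the parent, the mutant and a *cpxR* deletion of each. Feeding iron should lower *hutA* either way, since it also silences Cpx in that mutant. Investigate depletion if the targets rise together, and drop any marker whose lone rise needs *cpxR*.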